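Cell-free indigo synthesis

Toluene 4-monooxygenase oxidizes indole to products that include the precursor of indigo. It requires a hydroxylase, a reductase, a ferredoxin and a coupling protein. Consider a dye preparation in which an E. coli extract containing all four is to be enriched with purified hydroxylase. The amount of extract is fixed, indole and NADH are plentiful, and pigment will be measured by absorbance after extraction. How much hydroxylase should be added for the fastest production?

The largest affordable addition is not automatically the best. In active Rhodococcus lysate at about 3 mg of protein per mL, adding 5 µM of the iron-deficient oxygenase of isoprene monooxygenase costs about half the rate. The same addition with equimolar ferredoxin and coupling protein approximately doubles the lysate's rate. For the toluene enzyme, this is grounds for a check rather than a prediction.

Assay 0, 0.025, 0.1 and 0.25 mg of hydroxylase per mg of extract protein in duplicate, holding extract and buffer volumes constant, and continue upward if pigment formation keeps accelerating. A decline, whether it reflects partners captured by surplus hydroxylase or competition from molecules without iron, calls for the same response: reduce the dose before blaming the preparation.

Also try hydroxylase with equimolar ferredoxin and coupling protein, starting at 5 µM each. Pair this with the two partners alone, which might accelerate the hydroxylase already present. Scale up the mixture that forms indigo fastest, and include purified hydroxylase only if it beats the matching reaction without it.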